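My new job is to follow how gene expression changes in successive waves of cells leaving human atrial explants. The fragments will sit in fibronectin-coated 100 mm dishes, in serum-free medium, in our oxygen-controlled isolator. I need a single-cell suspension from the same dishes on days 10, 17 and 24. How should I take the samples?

I'd reach for TrypLE, but that means treating the whole dish and then expecting it to work as before. A treatment that clears one thing away often costs you something exposed beside it. Making rice leaves transparent can also erase fluorescent signal, possibly through inadequate fixation, so labelled cells seem absent.

Here I'd be clearing away cells, and the exposed item is their foothold. Later waves could look sparse, and I might sequence only the best clingers and call that a change in the tissue's output.

About seven minutes of TrypLE can leave a serum-free dish poorly adhesive while cells continue to emerge. Fibronectin loss is the probable reason, though the evidence is slight. So at each sampling I'll digest only until the outgrowth lifts, collect it and rinse gently. Whenever the fragments are staying, I'll add 5 mL of 10 µg/mL fibronectin in saline for 30 minutes at 37°C before refeeding, then check over the next days that cells spread outward.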